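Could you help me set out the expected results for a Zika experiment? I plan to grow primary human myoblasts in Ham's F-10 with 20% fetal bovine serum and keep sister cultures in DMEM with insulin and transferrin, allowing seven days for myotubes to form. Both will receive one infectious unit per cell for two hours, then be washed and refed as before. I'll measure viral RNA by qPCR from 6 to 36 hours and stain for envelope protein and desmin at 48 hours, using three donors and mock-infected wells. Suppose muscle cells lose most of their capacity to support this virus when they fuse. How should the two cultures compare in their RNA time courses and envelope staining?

Both cultures will retain some inoculum after washing, so the 6-hour RNA mostly reflects input and gives each its own baseline. Zika needs roughly 12 to 24 hours to amplify substantially, which your time course covers.

Fusion is never complete, and the mononuclear cells left after seven days may remain susceptible. They could produce some RNA rise in the differentiated wells, but with a typical half or more of the nuclei in myotubes, they should narrow the difference without erasing it. Desmin marks both myoblasts and myotubes, so identify myotubes by their multiple nuclei when scoring envelope staining.

You should therefore see viral RNA climb clearly in myoblasts, perhaps tenfold to a hundredfold by 36 hours as a rough guide, while the differentiated cultures show a smaller rise or stay near baseline. At 48 hours, a substantial fraction of myoblasts should have cytoplasmic, often perinuclear, envelope staining. Myotubes should be mostly negative, with positive cells in those wells being mainly unfused, and mock wells should be negative throughout.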